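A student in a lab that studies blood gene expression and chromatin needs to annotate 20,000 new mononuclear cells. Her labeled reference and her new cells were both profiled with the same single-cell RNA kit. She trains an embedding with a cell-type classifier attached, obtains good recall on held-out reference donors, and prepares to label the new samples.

1. What would a hasty review get wrong?

It would reject her classifier by applying a warning about RNA-to-ATAC transfer.

2. When does that warning apply?

It applies when labels must reach unpaired ATAC cells through a joint embedding. There, adding an RNA-label loss seldom helps and can hurt, particularly in GLUE, so unsupervised integration followed by neighbor voting is the default.

3. What should she do here?

She should apply her classifier and check markers as usual. Both datasets are RNA from one kit, so there is no cross-modality alignment to damage.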